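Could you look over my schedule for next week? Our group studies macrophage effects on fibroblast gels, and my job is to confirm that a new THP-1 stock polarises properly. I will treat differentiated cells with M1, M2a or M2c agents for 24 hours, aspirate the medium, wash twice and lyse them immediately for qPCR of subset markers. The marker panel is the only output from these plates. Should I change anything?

Your schedule is sound. Discarding the first day's medium matters when that medium's activity is the thing being tested. With macrophages from at least one cell line, it gives subset differences in fibroblast gel compaction that are no longer clear in medium collected after washing. You are measuring RNA inside the macrophages, harvested straight after 24 hours of stimulation, so your sample stays on the plate when you aspirate.

1. Seed the wells equally, and include differentiated but unpolarised cells as the reference.
2. Run your previous stock alongside the new one if you still have it.
3. Wash gently and quickly, keeping the time to lysis the same in every group.
4. Check RNA quality, and include no-template and no-reverse-transcriptase controls.
5. Normalise to reference genes that are stable across the treatments, and compare each subset with the unpolarised cells in independent differentiations.

This question needs no extra medium collections. Discard the supernatant, wash and lyse at 24 hours as you planned.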